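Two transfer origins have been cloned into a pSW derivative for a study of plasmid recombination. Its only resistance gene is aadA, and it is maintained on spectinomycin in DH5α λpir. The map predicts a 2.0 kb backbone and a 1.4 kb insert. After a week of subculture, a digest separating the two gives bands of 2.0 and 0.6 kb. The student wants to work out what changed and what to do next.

Begin by asking what the medium selects for, because a passaged culture fills with whichever variant grows best in it. A digest then locates the change, since fragment lengths add:

Total change = backbone change + insert change.

A troublesome insert gives an advantage to cells that lose part of it, making the insert term negative. In pSW vectors carrying Tn9-derived cat, chloramphenicol can also reward cells that gain host IS10 just ahead of that gene, probably through increased resistance. The backbone term is then +1.3 kb and the insert term is zero. That is the reason for starting such constructs at about 10 µg/ml chloramphenicol.

This plasmid has no cat gene and is grown on spectinomycin, so that route is absent and gives no reason to alter the dose. The ordinary calculation applies:

Backbone change = 2.0 − 2.0 = 0 kb.

Insert change = 0.6 − 1.4 = −0.8 kb.

Read this as an insert deletion. Sequence the insert to locate the endpoints, return to an intact clone, and grow it with normal selection and fewer passages.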